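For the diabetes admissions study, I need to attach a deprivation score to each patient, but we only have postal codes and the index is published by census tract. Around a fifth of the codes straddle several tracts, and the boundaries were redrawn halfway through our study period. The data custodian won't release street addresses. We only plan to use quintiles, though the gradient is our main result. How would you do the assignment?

I'd use a population-weighted postal code to tract crosswalk (PCCF+ if you're in Canada) and treat the split codes as a multiple imputation problem.

- Match the crosswalk and index to the boundaries in force at admission, cutting population-weighted quintiles within each census.
- Assign codes directly when all their tracts share a quintile.
- For the rest, draw a tract in proportion to its share of the code's population, repeat 20 times and pool with Rubin's rules. Allocate any rate denominators with the same weights.

Check the gradient using the dominant tract, unambiguous codes only, and each period separately. Misassignment usually flattens it, while dropping split codes tends to lose rural patients. If the results differ, the custodian may agree to geocode internally and release only the quintile.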